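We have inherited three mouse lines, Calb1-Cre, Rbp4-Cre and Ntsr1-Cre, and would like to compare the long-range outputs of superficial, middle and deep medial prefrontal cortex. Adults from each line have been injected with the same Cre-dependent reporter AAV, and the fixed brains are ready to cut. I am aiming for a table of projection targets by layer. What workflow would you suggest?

Most people would head the columns "layer 2/3," "layer 5" and "layer 6" straight from the genotypes. Those assignments come from primary cortex and could misfile your projections. Prefrontal Calb1-Cre labeling stays mainly superficial, but Rbp4-Cre includes some layer 2/3 cells.

Ntsr1-Cre is the largest risk, and experience varies among labs. With GN220, you may get a few layer 5a neurons, heavy accumbens innervation and nothing in layer 6. With a line listed as GN209, expect mostly layer 6 corticothalamic neurons and scattered layer 5 cells. It is untested whether the founder accounts for this, so trace your colony's origin and verify the pattern yourself.

Stain each injection site for the reporter together with layer markers. FoxP2 shows layer 6, while layer 5a sits below the calbindin band and above the Ctip2 band. Tally cells by layer, remembering that sparse labeling may yield no thalamic axons. Next, examine reporter-stained sections at 300-micrometer intervals, always including accumbens and thalamus. Compare axon length per volume as within-mouse ratios, and name each column for the layers actually labeled.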